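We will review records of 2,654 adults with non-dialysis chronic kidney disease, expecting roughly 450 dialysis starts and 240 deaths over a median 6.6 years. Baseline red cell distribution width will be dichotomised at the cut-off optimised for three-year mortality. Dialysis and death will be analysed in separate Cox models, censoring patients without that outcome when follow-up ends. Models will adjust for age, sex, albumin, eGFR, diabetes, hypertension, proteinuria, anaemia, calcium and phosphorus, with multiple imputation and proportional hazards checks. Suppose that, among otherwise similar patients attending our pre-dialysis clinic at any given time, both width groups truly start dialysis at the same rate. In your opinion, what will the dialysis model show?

Besides width itself, the groups will differ in mortality, since the cut-off was chosen to separate deaths. More high-width patients will probably die before dialysis, which might seem to distort the comparison. However, a Cox model censored at death compares dialysis rates among patients still alive and dialysis-free at each moment. This cause-specific hazard is exactly the rate supposed equal. Deaths remove both future dialysis starts and time at risk, so the cancellation holds. Selective loss of fast progressors cannot overturn it, because the stated equality already applies to those remaining.

Optimising the cut-off in the same records is another concern. It will exaggerate the mortality association, but dialysis was not the target, so little of that optimism should carry over after adjustment for shared predictors such as eGFR and albumin.

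The dialysis model should therefore show an adjusted hazard ratio near 1. With 450 starts and reasonably balanced groups, the 95% interval would be roughly 0.8 to 1.2. The high-width group may still have a lower adjusted cumulative incidence of dialysis because more die first, but that is a different quantity and is compatible with a correct null hazard ratio.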